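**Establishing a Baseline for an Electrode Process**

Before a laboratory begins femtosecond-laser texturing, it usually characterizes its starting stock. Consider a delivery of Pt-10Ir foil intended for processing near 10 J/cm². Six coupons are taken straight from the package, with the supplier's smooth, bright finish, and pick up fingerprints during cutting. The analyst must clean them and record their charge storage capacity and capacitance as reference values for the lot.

Ordinary ultrasonic cleaning is appropriate for these coupons. The choice depends on the state of the surface when it enters the bath. Once this alloy has been textured at high fluence, even a minute of ethanol sonication can remove 5–10 µm microstructures, depressing electrochemical performance without obvious damage. A CO₂-snow jet is then the better cleaner. Smooth foil that has never been under the laser lacks those delicate features, so the concern does not apply.

Sonicate the coupons in ethanol until the grease is gone, rinse them in deionized water, and handle them afterward with clean tweezers. Mask each to expose a known area. Record voltammograms in phosphate-buffered saline from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s, continuing until the response settles.

Charge storage capacity is ∫|I|dt for one complete cycle divided by the exposed geometric area. Obtain capacitance per area by fitting a Randles circuit to the impedance spectrum. The averages and standard deviations can be taken at face value as the baseline for the lot.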